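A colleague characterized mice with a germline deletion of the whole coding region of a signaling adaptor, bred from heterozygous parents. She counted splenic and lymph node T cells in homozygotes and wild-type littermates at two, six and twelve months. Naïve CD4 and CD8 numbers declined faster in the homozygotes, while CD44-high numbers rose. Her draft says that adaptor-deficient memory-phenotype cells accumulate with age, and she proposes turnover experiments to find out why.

Keep the conclusion and go ahead with the turnover experiments. The same counts would need more caution in a conditional line such as a CD4-Cre knockout. There, a few cells keep the floxed gene, and if their mutant neighbors dwindle, they can expand, turn CD44-high and be mistaken for mutant memory cells. These animals inherited two null alleles, so no T cell has an intact copy to retain. Genotyping sorted subsets would add nothing to the genotype of the mouse.

Her use of absolute counts is also sound, because it shows a real gain, whereas percentages can rise through naïve loss alone. A 14-day BrdU pulse followed by a 60-day chase in young animals will help show whether naïve cells are underproduced or fail to last. She can test their capacity to expand by labeling them with a division dye and transferring them into Rag-deficient recipients.

The draft should leave the mechanism open. Lymphopenia can raise CD44 on mutant cells, and the adaptor is also missing from every other tissue.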